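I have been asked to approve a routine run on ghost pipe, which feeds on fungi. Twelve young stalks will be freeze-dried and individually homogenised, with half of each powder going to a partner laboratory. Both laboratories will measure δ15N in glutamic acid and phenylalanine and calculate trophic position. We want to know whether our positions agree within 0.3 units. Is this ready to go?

The index subtracts one measurement from another that it is supposed to anchor, and that makes me pause. An anchor that moves with the biology can conceal the very effect being sought. In plants like this one, phenylalanine can sit 11–20‰ above the fungus while glutamic acid changes little, giving an apparently autotrophic position. If I were asking about nitrogen sources, I would need each amino acid's separate enrichment over nearby autotrophs and the fungus.

To spoil this comparison, though, the enrichment would have to differ between the things compared. It arises in the living plant, and both laboratories receive the same powder. However far it lowers a stalk's position, it lowers both estimates equally and drops out of their difference.

I will approve the run as written, use the standard formula, and judge the twelve paired differences against the 0.3 limit.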